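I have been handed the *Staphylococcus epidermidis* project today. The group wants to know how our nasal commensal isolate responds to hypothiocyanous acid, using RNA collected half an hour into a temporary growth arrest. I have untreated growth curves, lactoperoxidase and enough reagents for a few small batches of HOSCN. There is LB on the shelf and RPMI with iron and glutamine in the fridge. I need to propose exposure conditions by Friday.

I should start in LB and let a measured growth response decide whether RPMI is usable. My instinct was to choose RPMI, since it has so little reduced thiol to use up the oxidant. That argument fails for *S. aureus* COL, which pauses for an hour or two at about 135–250 µM in LB but hardly slows at 250 µM in supplemented RPMI. My stock will be dilute, so the wrong medium could put an arrest out of reach.

That knowledge comes from one strain of another species, and the mechanism is unknown. It only tells me where to begin.

First I'll generate HOSCN on the day, remove the lactoperoxidase by filtration, and assay it with 2-nitro-5-thiobenzoate. The fall in A412 over a 1 cm path, multiplied by the dilution factor and divided by (2 × 14,150), gives me mol/L.

Next I'll put 250 µM from that single batch into cultures in each medium, beside buffer controls. If only LB pauses, I stay with LB. If neither does, I recheck the stock before considering that my isolate may be more tolerant.

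For the titration, I'll split three independent cultures at an OD540 of 0.5. That density must stay fixed because the cells themselves detoxify HOSCN. Portions will get 0, 95, 135, 175 or 250 µM once, with buffer making up the volume so that dilution cannot pass for inhibition. I'll watch them for four hours, long enough to see recovery from a lengthy stall.

I want a clear pause extending past minute 30. The COL working dose of 175 µM is only my first guess. I'll also compare colony counts before dosing and at harvest, since survivors can regrow and conceal killing. Finally, if my isolate has a counterpart of the reductase gene *merA*, I'll check its induction before we pay for sequencing.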